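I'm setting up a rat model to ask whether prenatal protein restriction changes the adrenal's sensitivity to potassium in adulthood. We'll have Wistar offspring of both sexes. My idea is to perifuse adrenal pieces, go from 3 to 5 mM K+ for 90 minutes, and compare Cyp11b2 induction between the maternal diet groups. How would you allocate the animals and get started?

Most people would start with the sons, to keep the estrous cycle out of the data. That could leave you comparing two groups with no response. In mice, this potassium step roughly doubles Cyp11b2 in female fragments, while male fragments show no detectable induction. Whether rats share that difference needs checking, and an aldosterone rise in potassium-fed animals won't tell you, since living male mice have one too.

Run a pilot on normally nourished rats of each sex. Remove the fat, cut up both glands, and equilibrate them at 3 mM for 30 minutes. Give one gland your 5 mM challenge and leave the other at 3 mM. After normalizing to a reference gene, calculate 2^(−ΔΔCt) between each rat's glands. A twofold rise is about one cycle. Keep the sexes apart in the analysis, because nonresponders drag down a pooled mean.

If neither sex responds, work on the preparation. If both do, study both separately. If only the daughters respond, make your maternal diet comparison in daughters.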